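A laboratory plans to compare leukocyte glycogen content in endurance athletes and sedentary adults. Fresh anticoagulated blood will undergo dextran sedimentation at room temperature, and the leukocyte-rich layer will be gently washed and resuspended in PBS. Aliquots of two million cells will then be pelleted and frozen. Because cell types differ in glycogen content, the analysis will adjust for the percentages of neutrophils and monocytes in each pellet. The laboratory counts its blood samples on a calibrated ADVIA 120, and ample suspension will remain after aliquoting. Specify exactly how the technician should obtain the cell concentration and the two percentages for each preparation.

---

The convenient route would be to run the spare suspension through the ADVIA. Volume is no obstacle, and the concentration can be brought into range. But its calibration applies to whole blood, and this preparation has lost nearly all its plasma and most of its red cells.

That could matter because the differential depends on a timed chemical reaction. Cells meet detergent and fixative, their peroxidase generates a stain from hydrogen peroxide, and they are classified by staining and size. Normally plasma proteins and red cells take up detergent, and red cells bring catalase that consumes peroxide. Without them, leukocytes may be damaged or stain differently, moving neutrophils and monocytes out of their expected regions while the instrument still prints plausible percentages. I can't be sure of the size or direction of that error, but it would fall directly on the adjustment variables. The total count is probably more robust, although it also relies on controlled lysis.

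Borrowing the original blood differential wouldn't solve this, since sedimentation and washing recover cell types unequally, and monocytes stick to tubes. I would therefore take all three numbers from the final suspension by microscopy.

The technician should mix it gently, immediately dilute a sample in Türk's solution to lyse residual red cells, and count at least 200 nucleated cells on each side of a Neubauer chamber. The mean per large square, multiplied by the dilution factor and 10,000, gives cells per millilitre. The two million cell aliquots should then be remixed, dispensed, pelleted and frozen promptly, because leukocytes in glucose-free PBS consume their glycogen.

From the same suspension, the technician should make two cytospins of about 50,000 cells each, with albumin added to that portion only, and stain them with Wright-Giemsa. Classifying 400 leukocytes per slide, blind to group, and pooling the counts gives the neutrophil and monocyte percentages to use.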